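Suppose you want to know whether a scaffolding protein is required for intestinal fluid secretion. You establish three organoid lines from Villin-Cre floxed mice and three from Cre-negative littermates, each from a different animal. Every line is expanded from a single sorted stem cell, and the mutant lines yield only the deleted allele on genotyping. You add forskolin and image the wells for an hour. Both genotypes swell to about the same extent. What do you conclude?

Some of you will distrust any negative result involving Villin-Cre, and in a whole mouse you would have grounds. The constitutive Robine driver can leave up to about two-fifths of the lining positive for LSD1, and such animals seem fine. JAX 021504 removes it completely, and the animals grow poorly and develop diarrhea. Spared tissue probably covers for the mutant tissue. That pattern has not held uniformly across labs, so before an animal study you should stain each gut segment and count the spared crypts yourself.

But where did these cultures come from? Each descends from one cell, and the mutant lines carry no intact allele. However patchy the donor's intestine was, these wells contain no unrecombined neighbors to do the secreting.

Go ahead with the standard analysis. Divide organoid area at each time by its starting area, average within each line, and compare genotypes with lines as your replicates. Within the precision that three lines allow, the protein is not required for forskolin-induced swelling.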